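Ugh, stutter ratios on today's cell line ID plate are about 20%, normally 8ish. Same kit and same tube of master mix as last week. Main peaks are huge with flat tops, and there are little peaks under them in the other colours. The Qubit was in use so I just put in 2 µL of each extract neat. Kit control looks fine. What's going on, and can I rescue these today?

You've almost certainly added too much DNA, and yes, you can rescue them today. The main peaks have saturated the detector, so their clipped heights inflate the stutter ratios, and the little peaks are pull-up.

- For the quickest fix, dilute a few PCR products 1:10 and 1:20, add to fresh formamide and size standard, denature and reinject. Run the rest at whichever dilution works.
- If split peaks, high stutter or weak large loci persist, the PCR was overloaded too. Quantify the extracts and reamplify at the kit's recommended input, usually about 1 ng.
- If the Qubit is still busy, NanoDrop the neat extracts and dilute from that.

Call IDs once peaks are on scale and stutter is near 8%, since these artefacts can hide a contaminating line.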